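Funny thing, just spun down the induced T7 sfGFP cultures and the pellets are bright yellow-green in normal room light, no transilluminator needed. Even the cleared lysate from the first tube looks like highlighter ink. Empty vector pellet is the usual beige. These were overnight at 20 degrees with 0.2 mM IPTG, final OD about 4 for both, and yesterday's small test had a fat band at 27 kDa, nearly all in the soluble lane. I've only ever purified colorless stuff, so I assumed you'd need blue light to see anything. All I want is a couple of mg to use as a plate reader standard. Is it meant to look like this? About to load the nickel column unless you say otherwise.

Yes, it's meant to look like that, so go ahead and load the column. Concentrated sfGFP absorbs blue light strongly, and room light excites enough fluorescence to give that highlighter color. It means you have plenty of folded, mature protein, just as your soluble 27 kDa band suggested.

Your usual nickel protocol should be fine. Typical conditions are 50 mM Tris or phosphate at pH 8 with 300 mM NaCl, using 10 mM imidazole for loading, 20 to 30 mM for washing and 250 mM for elution. One mL of resin is ample for a couple of mg. You can follow the whole run by eye and collect the brightest fractions. Green flow-through with strongly colored resin usually just means you've filled the column, so save it until you've checked the yield.

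Desalt or dialyze into PBS or Tris-buffered saline at pH 7.5 to 8, and check purity on a gel. Boil that sample well, because sfGFP can stay folded in SDS and run at an odd size. Measure concentration by A280 against the final buffer, using the extinction coefficient calculated for your tagged sequence. Take a reading near 485 nm too, as it reports mature chromophore and the ratio to A280 is handy for comparing batches.

For the standard, make a twofold dilution series starting around 1 to 5 µM, and use the range where your reader is linear. At 27 kDa, 1 mg/mL is about 37 µM, so a couple of mg will last a long time. Add 0.1 mg/mL BSA to the diluent, after quantifying the stock, to stop dilute protein sticking to the plastic. Match the plate type, volume, pH and fixed gain to your experiments.

Keep a working tube dark at 4 °C for a few weeks, and freeze the rest in single-use aliquots at −80 °C with 10% glycerol.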